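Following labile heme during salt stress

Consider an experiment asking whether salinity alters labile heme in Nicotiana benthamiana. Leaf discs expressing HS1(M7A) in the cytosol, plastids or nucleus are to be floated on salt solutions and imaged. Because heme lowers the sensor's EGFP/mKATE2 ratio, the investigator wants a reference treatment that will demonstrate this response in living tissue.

The dependable reference is the plant's own pathway. Relative to buffer, 24 hours with 1 mM 5-aminolevulinic acid (20 mM Tris, pH 7.4, darkness) increases labile heme, while 24 hours with 250 µM gabaculine (PBS) decreases it. Cytosol, plastids and mitochondria respond, but nuclei scarcely do.

External hemin misleads: at 0.5 mM without surfactant, it leaves even the cytosolic sensor apparently inert. Laboratories differ on this point, so check whether soaking reproducibly lowers your tissue's ratio beyond vehicle and a brief hemin dip. Until then, validate outside the nucleus with the precursor and inhibitor.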